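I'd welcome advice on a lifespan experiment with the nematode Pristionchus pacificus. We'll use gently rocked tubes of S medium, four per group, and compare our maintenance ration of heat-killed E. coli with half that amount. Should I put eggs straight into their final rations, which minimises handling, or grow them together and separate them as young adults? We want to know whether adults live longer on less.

The difference I would weigh most is that your first option asks development to proceed on a diet that has been both treated and diluted. Growth needs many things besides energy, and losing just one can make a healthy organism appear feeble. Some Malassezia yeast, for example, look like poor pigment makers on a simple agar yet colour well on other media, possibly because the simple recipe has no added sulfur.

For you, the doubtful provision is the heated bacteria. If juveniles stall on it, you will either lose the restricted group or measure only its hardiest members and credit their longevity to diet.

In C. elegans, a mere twofold dilution of heat-killed food can cause dauer arrest, whereas live food allows 30- to 40-fold. Heating probably destroys a necessary nutrient. Evidence is scant even there, so for Pristionchus I can only suspect the same. Still, your question concerns adults, so take the second option: rear on the proven ration, confirm maturity, wash and split. Should you later want to start from eggs, first follow your batch at 100, 75 and 50 percent for at least a week, with matched live-food tubes, and use only rations on which nearly every animal becomes an adult.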